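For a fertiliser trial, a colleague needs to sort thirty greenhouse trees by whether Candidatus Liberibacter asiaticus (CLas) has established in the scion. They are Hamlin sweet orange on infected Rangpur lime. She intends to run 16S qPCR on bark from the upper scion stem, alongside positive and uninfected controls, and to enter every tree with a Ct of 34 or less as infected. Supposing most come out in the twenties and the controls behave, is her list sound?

Yes, her list is sound. The question in reviewing it is whether a positive stem speaks for the rest of the scion.

There is a setting in which it does not. Oceanian citrus scions growing on infected Rangpur lime can have positive stems, even at the shoot tip, although their leaves and forced regrowth stay negative and their budwood does not transmit. Calling those plants systemically infected from bark would throw away useful resistance, so they are kept and judged on leaves, regrowth and transmission.

Her scions, however, are Hamlin. Sweet orange is susceptible to CLas, and its positive stems agree with both leaf infection and transmission through budwood. It is the very plant used as the susceptible control when Oceanian material is screened, and growing on infected Rangpur lime does not change how its bark should be read. Her Ct cutoff is appropriate too.

She should sample the bark as planned, enter each tree at or below Ct 34 as infected, and assign those trees to the fertiliser treatments.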